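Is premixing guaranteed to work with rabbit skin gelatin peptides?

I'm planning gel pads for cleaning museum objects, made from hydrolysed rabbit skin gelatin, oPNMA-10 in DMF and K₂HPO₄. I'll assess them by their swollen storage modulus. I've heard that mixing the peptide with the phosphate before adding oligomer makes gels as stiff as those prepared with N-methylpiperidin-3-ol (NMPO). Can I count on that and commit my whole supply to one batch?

It is the right first choice, but it isn't guaranteed for your gelatin. Premixing is known to work in hand-cast gels of 15% Collagel peptide and 3.5% oPNMA-10, where a quick mix with peptide added last gives a weaker result.

Spend a little of your supply on nine small gels. Make three by adding 40 µL of 0.87 M K₂HPO₄ to 160 µL of 37.5% peptide and mixing thoroughly for upwards of 30 s, until no precipitate is visible. Then shake in 200 µL of 7% oligomer for 5 s. Make three more from the same amounts, but combine base and oligomer first and briefly vortex in the peptide. Use NMPO for the remaining three.

Dry and wash them identically, and measure them swollen. A win for premixing over direct mixing means you should keep it. A three-way tie means either order is fine. Low values in both phosphate groups call for another look at base dose and cure time.

If you can't spare the material, premix until clear and put the oligomer in last.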